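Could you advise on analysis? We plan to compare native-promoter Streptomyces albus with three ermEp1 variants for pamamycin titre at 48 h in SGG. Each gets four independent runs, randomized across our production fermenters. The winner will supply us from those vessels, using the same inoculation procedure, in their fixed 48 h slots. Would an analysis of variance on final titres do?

Vessel differences would be most people's concern, but your randomization deals with them.

What caught my eye was a common deadline for differently regulated strains, which shortchanges slow starters if you want to know each one's best. Nominally constitutive ermEp1 derivatives can begin production near 24 h rather than 12 h and carry on for days, while the parent peaks by 48 h. To understand their potential, you would measure promoter timing, strength and operon balance as distinct properties.

Your production runs, though, end at 48 h too. A variant may well be capable of overtaking the parent on day four, but you would never collect that material. The endpoint measures exactly what you need. Go ahead with the analysis of variance, treating each run as one replicate, and choose on 48 h titre.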